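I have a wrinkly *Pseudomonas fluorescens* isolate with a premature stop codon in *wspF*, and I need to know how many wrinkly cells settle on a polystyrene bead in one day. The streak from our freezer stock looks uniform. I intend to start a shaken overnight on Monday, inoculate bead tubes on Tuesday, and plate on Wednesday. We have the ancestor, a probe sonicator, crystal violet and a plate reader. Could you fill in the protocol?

The most important addition is to count smooth and wrinkly colonies separately, both on Tuesday's inoculum plates and on Wednesday's harvest plates. Even with a uniform streak, plan for roughly a fifth to two fifths of the bead colonies to be smooth. The likely reason is that suppressor mutants shed the cost of matrix production and spread in shaken broth. Beads do not reliably exclude them, so calling every colony wrinkly could inflate your answer by about a quarter to two thirds.

1. Start at least three overnights, each from its own wrinkly colony, with no extra liquid passages.
2. Break up the aggregates, since drawing only suspended cells could favor smooth ones. Try sonicating for 10 seconds at 30% amplitude, then adjust after checking clumps and viability.
3. Plate dilutions of every inoculum.
4. Dilute each 1:100 into a tube with two beads, and shake for 24 hours at 28°C.
5. Vortex one bead in a known volume and plate dilutions. Score both types beside ancestral colonies of equal age. Check this suspension too, because a wrinkly clump gives only one colony.
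6. Stain the second bead in 0.1% crystal violet for 15 minutes, wash three times, elute in 95% ethanol, and read at 590 nm. This measures the biomass of the whole mixture and need not follow the counts.

For each type, colony-forming units (CFU) per bead = colonies × dilution factor × recovery volume / plated volume. Give total CFU, wrinkly CFU and smooth / (smooth + wrinkly) for every replicate. Comparing Tuesday's fraction with Wednesday's shows when smooth cells accumulated.

Restreak some smooth colonies to confirm that the trait is inherited. If you sequence them, suppressors will retain the stop codon, whereas ancestral contaminants and true revertants will not.

The expected range rests on thin evidence, so rely on your own fractions. Your wrinkly count will describe cells in a mixture, which may behave differently from a pure culture.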